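Indirect measurements have working parts, and an experiment can disturb those parts directly. In bacteria, the gene hutA serves as an indicator of iron starvation. Removing efflux pumps can raise its expression through an envelope stress pathway, so the cells appear starved while other iron-responsive genes remain unchanged.

Similarly, blue light used to switch on a signalling protein can briefly weaken one colour from a two-colour luminescent sensor, possibly by exciting its substrate. An apparent response arises within the sensor itself.

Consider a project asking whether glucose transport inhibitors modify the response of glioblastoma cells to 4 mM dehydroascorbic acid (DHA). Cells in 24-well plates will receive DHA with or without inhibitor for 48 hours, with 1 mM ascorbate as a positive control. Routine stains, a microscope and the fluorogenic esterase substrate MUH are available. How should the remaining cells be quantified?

An enzyme-based estimate has a working part inside the treated cells, and any change there will be read as a change in their number. Esterase activity thus occupies the position of hutA or the sensor, with DHA as the disturbance. Should activity per cell rise, which is plausible but untested, DHA would seem inert and any protection by the inhibitor would be invisible.

MUH can indeed remain almost flat in DHA-treated glioblastoma wells whose protein, stained with sulforhodamine B (SRB), is down by up to half. The ascorbate control cannot expose this, because both assays detect its toxicity.

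Use both on every well. After the MUH reading, wash, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with 0.4% SRB. Include inhibitor-only controls and count parallel wells. Where MUH alone stays level, judge the DHA effect and its rescue from SRB and counts.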